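**Cleaning up ethyl glucuronide and ethyl sulfate from meconium**

On aminopropyl silica, ammonia in methanol recovers nearly all ethyl glucuronide (EtG) and ethyl sulfate (EtS) from clean standards, but leaves large LC-MS/MS interferences with meconium. Methanol with 5% formic acid also releases impurities alongside EtG.

Elute in stages instead. In bench experience, ammonia in acetonitrile releases EtS while EtG and impurities stay bound. After that, 1% formic acid in methanol removes impurities, and 3% elutes EtG. Expect recoveries of roughly 90% or better from the full procedure.

The solvent is a possible reason for the cleaner EtS fraction, but the two ammonia eluents are not a like-for-like comparison, and differences in loading and washing could also be responsible. EtG may stay behind through hydrophilic interactions or simply through poor solubility in acetonitrile.

Prepare solutions fresh, by volume.

1. Homogenize 200 mg meconium with deuterated standards in 0.5 mL methanol. Extract lipids with 1 mL hexane, centrifuge, and set that layer aside. Add 1 mL acetonitrile to the remaining homogenate, mix, and centrifuge.
2. Condition a 100 mg cartridge with 1 mL hexane. Load the hexane extract, then elute the fatty acid ethyl esters with 1 mL dichloromethane.
3. Recondition with 1 mL methanol, then 1 mL of 1% aqueous formic acid.
4. Load the acetonitrile/methanol supernatant, wash with 1 mL methanol, and dry under vacuum for 3 minutes.
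5. Collect EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
6. Wash with 1 mL of 1% formic acid in methanol, then 1 mL methanol. Discard both and dry for 3 minutes.
7. Collect EtG in another vial with 1 mL of 3% formic acid in methanol.
8. Evaporate the fractions separately under nitrogen at 50 °C, because mixing them wet forms ammonium formate, which may lower the signal. Combine the residues in 100 µL of 0.1% aqueous formic acid.

This holds for meconium on CHROMABOND NH2 cartridges, with EtG and EtS quantification limits of a few ng/g or less. Matrix effects can still exceed 20%. Ammonia in methanol remains fine for clean standards.

If you change the sorbent or matrix, or drop the hexane and dichloromethane steps, run spiked matrix alongside the full procedure and assay every fraction for both analytes and interferences. Accept the change only if recovery and cleanliness hold, and try weakening the 1% wash first if it contains EtG.

By default, keep the hexane steps, elute EtS first, wash with 1% acid, elute EtG with 3%, and use matrix-matched calibration.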